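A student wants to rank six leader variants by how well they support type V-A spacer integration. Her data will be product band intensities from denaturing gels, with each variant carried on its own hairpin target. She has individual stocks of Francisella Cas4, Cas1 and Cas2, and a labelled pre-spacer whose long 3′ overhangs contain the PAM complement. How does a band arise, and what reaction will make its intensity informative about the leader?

Most people would combine everything and compare bands. But product equals input DNA times the fraction trimmed times the fraction of that integrated. Leaders affect the last factor. Separately purified Cas1 can block Cas4, pushing the trimmed fraction towards zero, so every leader looks inactive.

Trimming must therefore precede Cas1. Treat one pre-spacer batch with Cas4 alone, starting near 5 µM for 30 minutes at 18 °C with magnesium and DTT. Confirm that shortened DNA survives, since conditions need tuning. Divide it among the targets, then add Cas1 and Cas2.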